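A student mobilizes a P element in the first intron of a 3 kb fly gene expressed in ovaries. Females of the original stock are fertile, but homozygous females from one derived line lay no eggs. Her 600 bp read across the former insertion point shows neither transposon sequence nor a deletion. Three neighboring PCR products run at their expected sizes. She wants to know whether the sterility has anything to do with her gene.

**1. How can an excision produce these observations?**

The departing element leaves broken DNA, and repair may restore the original junction. The recovered chromosome can nevertheless have a few bases added or missing a kilobase or two away. Her read stops too soon to reveal this, and an ordinary gel cannot resolve it. Repair is only the presumed source of such changes, and their frequency is unknown.

**2. What should she examine next?**

She should sequence overlapping products from homozygotes across the promoter, the entire transcription unit and at least 2 kb either side of the insertion. The essential comparison is the original insertion stock, alongside her background strain and other alleles, because inherited variants also differ from the reference genome. Any change unique to the sterile line, even an intronic one, is a candidate to verify by independent PCR.

**3. What would connect the sterility to her gene?**

Sterility over both a spanning deficiency and an independent allele would implicate the locus. Transgenic rescue would support the gene assignment, although it would not prove that a particular indel is responsible.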